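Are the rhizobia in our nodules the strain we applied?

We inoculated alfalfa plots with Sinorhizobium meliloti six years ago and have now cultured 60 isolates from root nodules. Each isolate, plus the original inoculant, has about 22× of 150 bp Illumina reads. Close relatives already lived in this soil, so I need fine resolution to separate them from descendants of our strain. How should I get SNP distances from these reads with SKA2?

The k-mers in a read set form two populations: errors, which mostly appear once, and real sequence, whose counts scatter around the effective coverage. In shallow data the second population slides towards the first, and SKA2's default requirement of five copies cuts into it. Near your depth, that can remove half or more of an alignment's SNPs, so native rhizobia could pass for your inoculant.

Effective coverage is lower than you might think. For reads of length L, its ceiling is depth × (L−k+1)/L, or about 18× for you at k=31. Rejecting k-mers that contain any base under Q20 lowers it further. If the Poisson mean ended up at 7, about 68% of sites would survive in both members of a pair at a threshold of 5, against 94% at 3.

First, measure the two populations with `ska cov` at your working k, including the inoculant and your weakest libraries. Its model is w·Poisson(1) + (1−w)·Poisson(c), where w is the share of errors and c is real k-mer coverage.

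Second, view the fitted histogram. The program recommends the lowest count at which the real component dominates, but the bottom of the trough preserves more variants at low depth.

Third, and most importantly, give that value to `ska build` as `--min-count`, starting from the reads. It is likely to be about 3.

Fourth, set the split k-mer totals from `ska nk` beside the expected genome size. A deficit suggests lost sites, whereas a surplus suggests errors or a contaminated culture.

Fifth, calculate distances at several thresholds and review the missing sites in each comparison. Nodules whose assignment keeps switching need deeper sequencing or a check by mapping or assembly.

Publish the depth and threshold. Expect to miss around 10% of SNPs and occasionally gain a spurious one, with repeats and variants within (k−1)/2 bases of each other staying out of reach. These rough figures rest on simulation and may differ in rhizobia, so mapping a few isolates is worthwhile.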